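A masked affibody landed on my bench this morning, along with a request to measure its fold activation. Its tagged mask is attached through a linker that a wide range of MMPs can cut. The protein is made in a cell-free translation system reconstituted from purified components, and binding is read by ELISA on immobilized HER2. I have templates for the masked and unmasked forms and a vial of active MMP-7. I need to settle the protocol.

I should run the ordinary comparison with and without MMP-7. Early cutting becomes a problem when producer or assay cells supply MMPs. HEK-293T, for instance, makes MMP-2, -11, -15, -16 and -17, and full masking there can take a five-gene knockout because marimastat leaves some activity. Labs disagree on how general that is, so I would test it if we moved into cells. Here, translation uses purified components and the ELISA contains no cells, so there are no host MMPs to remove or inhibit.

I'll translate both templates alongside a no-template mock and equalize the affibody concentrations. I'll split each reaction, incubate with MMP-7 or buffer, and assay dilutions within the linear range. Fold activation is (digested − mock)/(undigested − mock), reported as a lower bound if undigested binding is undetectable. Leak is (undigested − mock)/(unmasked − mock).

A blot will confirm that the starting material is full length and that digestion finished. If intact protein binds appreciably, I'll report that the mask itself needs work.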